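A test tuned to strong responders can make weaker ones look incapable. Hydrogenase complexes on a gel stain only when supplied with hydrogen. Dilute chamber gas can leave a major complex unseen, suggesting failed assembly, although pure hydrogen reveals it. The forms probably differ in how much gas they need.

Similarly, the dye calcofluor inhibits yeast whose wall chitin has been restored, but a moderate dose on rich medium misses partial restoration. More dye can inhibit unrelated mutants, so the remedy is a different medium, with chitin measured directly. Both standard tests overlook something real.

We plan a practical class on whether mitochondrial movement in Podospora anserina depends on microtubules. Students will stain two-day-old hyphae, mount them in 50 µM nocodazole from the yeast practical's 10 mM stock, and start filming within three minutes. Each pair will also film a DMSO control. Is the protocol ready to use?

The protocol reuses a strength proven on another target, so falling short of a threshold could pass for having no effect.

| Part | Gel | Chitin test | Class |
|---|---|---|---|
| Input | Dilute hydrogen | Moderate dye | 50 µM drug |
| Overlooked target | Demanding complex | Partly restored strain | Resistant bundles |
| False verdict | Not assembled | Not restored | Microtubules not needed |

It needs a pilot, or students may watch transport on tracks that they believe are gone. As with the gel, the remedy is more input, though the dye warns us to check specificity.

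Immediate depolymerization in Podospora can take about 350 µM, since bundles can remain at 175 µM. The cause is unknown and laboratories disagree, so verify it before class. Replace the stock with a 33 mM one, keeping DMSO to about 1.1%. Try fluorescent-tubulin hyphae at roughly twofold intervals from 30 to 350 µM. Give students the lowest dose that clears bundles within three minutes, with matching solvent and washout controls.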